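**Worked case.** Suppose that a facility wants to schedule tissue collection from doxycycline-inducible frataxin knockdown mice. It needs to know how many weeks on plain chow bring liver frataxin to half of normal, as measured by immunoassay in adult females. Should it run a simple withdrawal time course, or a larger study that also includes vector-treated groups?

Withdrawal both frees a gene and ends an exposure, and when the exposure selectively harms deficient animals, the two benefits are confounded. Doxycycline, an inhibitor of mitochondrial translation, may act this way in frataxin knockdown. Laboratories differ on this, so anyone crediting better health to frataxin should check with an shRNA-resistant transgene under continued drug.

The error, however, arises only when recovery is assigned to a cause. This facility wants a directly measured protein level on a given date. Relief from the drug may well occur, but any influence on that level properly belongs in the answer.

The simple time course is correct. Sample livers at intervals, compare them with uninduced controls, and schedule collection for when frataxin passes half of normal.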